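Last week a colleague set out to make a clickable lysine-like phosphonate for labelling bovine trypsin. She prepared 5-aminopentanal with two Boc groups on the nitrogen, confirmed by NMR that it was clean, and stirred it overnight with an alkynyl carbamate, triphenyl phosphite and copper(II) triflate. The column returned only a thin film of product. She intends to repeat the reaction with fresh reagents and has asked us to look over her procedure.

Adding a second Boc group is the usual way to stop aminopentanal cyclising, but it leaves this condensation at 5% or less, possibly because the Lewis acid strips one group off. Fresh reagents are unlikely to help. She should condense 5-azidopentanal instead, keeping copper(II) triflate in dichloromethane for this phosphite. She can expect roughly 60–70% even with the alkyne present, although limited precedent warrants a pilot. Polymer-supported triphenylphosphine in THF, with water, then releases the amine. Small azides can explode, so she must keep batches small and shielded, and never distil them.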